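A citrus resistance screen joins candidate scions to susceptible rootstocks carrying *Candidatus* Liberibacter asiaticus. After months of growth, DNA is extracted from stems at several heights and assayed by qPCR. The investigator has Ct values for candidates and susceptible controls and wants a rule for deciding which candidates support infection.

Begin with what the assay counts:

Stem signal = locally grown bacteria + imported bacteria, living or dead.

Only local growth indicates susceptibility, but the rootstock can keep supplying the second term. Phloem reaches the tip, and imports can apparently approach control levels, so neither height nor signal strength separates the terms. Stem Ct alone therefore cannot justify rejection.

Instead, test leaves repeatedly, graft apical budwood onto healthy sweet orange and follow it for two years, and finally cut back and test regrowth. Reject for reproducible leaf infection or transmission comparable to controls.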